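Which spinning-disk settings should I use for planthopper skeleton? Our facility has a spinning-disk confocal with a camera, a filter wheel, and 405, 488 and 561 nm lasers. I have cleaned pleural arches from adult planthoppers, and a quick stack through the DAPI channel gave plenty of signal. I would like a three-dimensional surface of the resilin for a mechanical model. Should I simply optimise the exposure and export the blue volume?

That surface would probably include stiff skeleton as well. The chitinous cuticle of these arches emits blue light under a 405 nm laser, which is probably a poor match for resilin anyway. This comes from the tissue and the wavelength, so it affects a spinning disk just as it does a point scanner. Longer exposures brighten both materials together.

Label the resilin with Acridine Orange. First take wide-field ultraviolet pictures for reference, then soak the arches overnight in PBS containing 0.01 mg/ml dye and 1% Triton X-100. Dehydrate thick pieces in ethanol and mount them in methyl salicylate, trying one first to see that it keeps the label.

For resilin, pair your 488 nm laser with the filter closest to 520–580 nm. For cuticle, pair 405 nm with the filter closest to 410–465 nm. Cuticle shows faintly at 488 nm too, so set a background cutoff from an unstained arch at identical camera settings.

Build your resilin surface from the dye channel, and treat leftover blue signal as cuticle. Compare the shape with your reference pictures, since the dye can bind other things.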